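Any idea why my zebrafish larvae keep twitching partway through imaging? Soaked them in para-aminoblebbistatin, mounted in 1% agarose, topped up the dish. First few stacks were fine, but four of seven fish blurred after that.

Most likely the drug is washing out. Para-aminoblebbistatin binds reversibly, so if the agarose and top-up medium were drug-free, it would diffuse out of the larvae and the muscle would gradually recover. That fits a few good stacks followed by twitching. Put your soaking concentration in both the agarose and the dish, adding it to low-melting agarose once that has cooled to about 35°C. A small drop of agarose in a glass-bottomed dish, under just enough medium and a lid, keeps the cost down.

If the drug was already present throughout, the block was probably only partial, and the imaging light or a warming stage provoked the movement. Extend the soak by about 30 minutes or try twice the concentration from a fresh aliquot, and check that each fish ignores a tail touch before mounting. Keep the dish near 28°C and use the lowest laser power you can, especially in the violet and blue. Keep mounting and brightfield lamps low too, since minutes of intense white light may inactivate the drug. Whether that matters in larvae is uncertain, so if twitching persists, compare touch responses in imaged fish and mounted siblings kept dark at the same temperature.

Some of the blur could also be the mount slipping. Watch a minute of fast brightfield on an affected fish: sudden flicks mean muscle activity, whereas smooth movement of the whole animal means drift. For drift, go up to 1.2 to 1.5% agarose, position the fish against the glass, and let the gel set for ten minutes before gently topping up.

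The quickest test is to mount a few larvae your current way and a few with drug throughout, in separate dishes, and follow both for a full session. If only the first group starts twitching, you have your answer.

If they still move, add buffered tricaine at about 0.016% (160 mg/L) to the agarose and medium. It suppresses neural activity, so if that is your readout, alpha-bungarotoxin is the better fallback, provided your animal protocol covers it. Check heartbeat and tail blood flow before and after each run, because continuous myosin inhibition can weaken the heart, and settle on the lowest dose that holds them still.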